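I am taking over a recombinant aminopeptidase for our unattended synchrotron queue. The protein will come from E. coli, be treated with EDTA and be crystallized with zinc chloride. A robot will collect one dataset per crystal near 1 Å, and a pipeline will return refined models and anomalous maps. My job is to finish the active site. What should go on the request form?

I need more than the default collection. Zinc and manganese both give anomalous peaks near 1 Å, so the pipeline could fit zinc convincingly into the wrong density. The acidic leucine aminopeptidase of Trypanosoma brucei can hold another metal, most likely manganese, after EDTA treatment and crystallization with zinc alone. I should check for that in mine.

My first request is X-ray fluorescence, excited at 0.98 Å, from the crystal and a loop of surrounding solution. Zinc emits at 8.64 keV and manganese at 5.90 keV. Zinc above the blank, with no other transition metal, lets me model it wherever the anomalous peak is strong and the geometry fits.

Otherwise I need a tunable station and datasets from one crystal at 0.98 and 1.305 Å, with Friedel mates separate. I will calculate anomalous difference maps with refined phases and one resolution cutoff. At similar data quality, zinc drops to about a fifth at the longer wavelength, while manganese gains about half. Other metals gain too, so the spectrum must supply the name.

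I will book the spectra and hold back automatic metal placement until I have read them.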